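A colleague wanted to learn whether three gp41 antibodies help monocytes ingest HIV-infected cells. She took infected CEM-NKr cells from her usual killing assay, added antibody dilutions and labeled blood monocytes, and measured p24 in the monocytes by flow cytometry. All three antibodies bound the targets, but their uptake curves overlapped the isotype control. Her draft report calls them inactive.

Flat curves like these can arise when monocytes cannot enclose the target. Killing requires only contact, whereas CEM-NKr cells are probably too big to swallow, so her conclusion is premature. She should repeat the experiment with smaller, primary CD4+ T cells, for which 10–40% infection is enough. The readout is the percentage of p24-positive monocytes minus the isotype value. Because laboratories disagree about the line, she should include it on the same plate. Uptake of primary cells alone would show that her original targets had hidden real activity.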